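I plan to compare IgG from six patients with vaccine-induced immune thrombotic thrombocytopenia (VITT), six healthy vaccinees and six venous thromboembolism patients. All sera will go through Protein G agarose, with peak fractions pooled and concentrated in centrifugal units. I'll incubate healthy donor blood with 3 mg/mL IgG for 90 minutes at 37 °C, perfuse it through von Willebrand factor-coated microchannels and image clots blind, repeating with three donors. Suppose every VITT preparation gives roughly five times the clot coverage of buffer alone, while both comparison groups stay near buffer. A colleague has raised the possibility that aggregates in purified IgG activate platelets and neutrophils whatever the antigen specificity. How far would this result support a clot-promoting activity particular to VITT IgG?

This result would strongly support a clot-promoting activity particular to VITT IgG.

Aggregates are a reasonable thought, since acid elution from Protein G and centrifugal concentration can both produce them, and clustered IgG can activate platelets and neutrophils through FcγRIIa. However, all eighteen sera go through the same steps and are tested at the same 3 mg/mL. If processing created enough aggregate to drive clotting, the twelve comparison preparations should also rise above buffer, and they do not. For a processing artefact to explain the result, it would have to affect all six VITT samples and spare all the others, which is very unlikely.

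The healthy vaccinees show that vaccination alone does not confer the activity, and the thromboembolism patients show that it is not a general feature of having a clot. Blind imaging and three blood donors add confidence. I would report that VITT IgG increases clot coverage on von Willebrand factor roughly fivefold under flow, averaging across donors so that each patient counts as one replicate.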